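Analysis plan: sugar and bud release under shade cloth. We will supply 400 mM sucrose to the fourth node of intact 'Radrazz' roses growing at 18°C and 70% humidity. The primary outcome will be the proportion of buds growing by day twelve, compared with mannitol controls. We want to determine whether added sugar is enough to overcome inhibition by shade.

Solutions will enter through a cut leaf stalk (rachis), trimmed to its two basal leaflets and kept submerged. At 300 mM and above, evaporation crystallizes sugar along even protected cotton wicks. Whether that lowers delivery is unsettled, so wick feeding would leave dormant buds hard to interpret.

About 3% of the sucrose will be ¹³C-sucrose. Stem enrichment on days four and eight will be compared with that of plants given water through the rachis. We will report a lack of response as a negative result only if the stems are enriched.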